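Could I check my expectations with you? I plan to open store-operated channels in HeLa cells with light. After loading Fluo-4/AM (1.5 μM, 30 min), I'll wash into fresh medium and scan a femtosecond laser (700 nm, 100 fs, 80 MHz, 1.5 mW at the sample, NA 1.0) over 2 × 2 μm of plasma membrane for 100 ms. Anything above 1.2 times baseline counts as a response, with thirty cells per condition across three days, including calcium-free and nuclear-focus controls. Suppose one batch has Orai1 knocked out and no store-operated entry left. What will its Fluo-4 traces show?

I'd expect essentially flat traces, with nearly all the knockout cells staying below 1.2 times baseline and looking much like your calcium-free controls. If the light works by opening store-operated channels, those cells have lost the route that the calcium would take.

The thing I'd ask myself is whether the pulses could make holes in the membrane, because a hole would admit calcium with or without Orai1. So how hard are you hitting it? At 80 MHz, 1.5 mW comes to about 19 pJ per pulse. With 100 fs pulses and an NA of 1.0, that gives a peak intensity of very roughly 10¹¹ W/cm², which is ordinary two-photon imaging territory. Deliberate poration with this kind of laser generally takes tens of milliwatts parked on one spot. You're lower by a factor of ten or more, and the damage depends on at least the square of the intensity, so its rate should be lower by a hundredfold or more. You're also moving the focus across the patch, so each spot gets only a few milliseconds of the 100 ms exposure. Heating won't make up the difference, since water barely absorbs at 700 nm. I don't see this dose opening a leak.

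The knockouts will still have calcium in their ER, but you're exciting a tiny volume at the cell surface, so I wouldn't expect appreciable store release. They should load with Fluo-4 normally and show a resting signal, perhaps drifting down slightly with bleaching. An occasional cell among the thirty may cross your threshold through movement or a spontaneous transient, with no consistent timing relative to the scan.

The contrast to look for is a rise following the scan in parental cells in calcium-containing medium, beside knockout traces that stay near 1.0 on all three days.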